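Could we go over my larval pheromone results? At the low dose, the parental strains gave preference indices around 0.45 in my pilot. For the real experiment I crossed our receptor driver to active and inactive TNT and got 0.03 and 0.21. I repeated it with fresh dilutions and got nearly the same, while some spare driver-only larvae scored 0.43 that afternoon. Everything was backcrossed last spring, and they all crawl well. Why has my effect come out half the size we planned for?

Your effect has shrunk because the inactive TNT control has lost half its preference. Silenced larvae are already near zero, so the gap is 0.18 instead of about 0.4. The repeat and the driver-only 0.43 argue against bad pheromone or a bad day.

1. Most likely, expressing inactive TNT partly impairs these neurons, which can happen at low pheromone doses even though it cannot cleave synaptobrevin. Indirect toxicity is suspected but unproven. Take normal attraction from driver-only and UAS-only heterozygotes, and report the inactive group as intermediate. Your total deficit is then about 0.40, of which 0.18 is attributable to synaptic block, assuming similar expression of both toxins. The rest may be nonspecific.
2. The inactive insertion or linked background may lower preference, since backcrossing leaves nearby variants. This is less likely if that stock scored well in your pilot. An independent insertion would fix it.
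3. The stock may be mixed with active TNT. Sequence the transgene from several flies and replace it if needed.

To separate these, run your two crosses beside the driver and each UAS line outcrossed to your background strain, plus driver with UAS-GFP, using about 12 plates each, scored blind. Estimate the differences with Tukey confidence intervals. If inactive TNT is low without the driver, suspect the insertion, leaky expression or background. If it is low only with the driver, expression is responsible, and a low GFP score would suggest general protein load.

A slightly higher dose may restore the control, provided silenced larvae stay near zero, but keep the non-expressing controls at each dose. Confirm the neurons' role with Kir2.1.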